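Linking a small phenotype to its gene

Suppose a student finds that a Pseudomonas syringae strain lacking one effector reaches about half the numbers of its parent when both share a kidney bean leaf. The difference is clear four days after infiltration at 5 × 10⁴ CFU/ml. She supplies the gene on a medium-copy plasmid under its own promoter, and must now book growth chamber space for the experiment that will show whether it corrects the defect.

She should book two weeks from inoculation. The first day on which a defect is visible may be much too early to see it corrected. Plasmid rescue can be absent during rapid growth (day 4), absent or partial as the plateau begins (day 7), and apparently complete in the late plateau (day 14). She should sample all three, naming the last as her primary endpoint beforehand. Plasmid loss is something to measure along the way, alongside an empty-vector control.

Mutant and complemented mutant are each mixed equally with the parent, using at least three replicates per harvest in each of three experiments. For every sample, the competitive index is CI = output ratio ÷ input ratio, where each ratio is test strain over parent. Using log CI and confidence intervals, she asks whether the complemented strain exceeds the mutant and whether it still falls short of CI = 1. Exceeding a still-attenuated mutant demonstrates rescue, and any remaining shortfall makes that rescue partial.

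The delay is unexplained and documented for very few effectors, so other systems need their own time courses.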